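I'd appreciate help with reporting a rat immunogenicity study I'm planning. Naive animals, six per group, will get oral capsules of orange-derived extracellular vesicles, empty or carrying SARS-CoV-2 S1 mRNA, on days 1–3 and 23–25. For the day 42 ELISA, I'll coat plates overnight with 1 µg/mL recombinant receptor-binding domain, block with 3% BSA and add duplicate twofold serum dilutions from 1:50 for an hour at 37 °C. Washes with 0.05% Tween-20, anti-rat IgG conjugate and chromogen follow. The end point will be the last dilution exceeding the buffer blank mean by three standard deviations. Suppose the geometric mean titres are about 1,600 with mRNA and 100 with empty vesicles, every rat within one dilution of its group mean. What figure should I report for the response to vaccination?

The titre of 100 in your empty-vesicle group needs interpreting first. A buffer blank contains no rat IgG, so it sets a low threshold that ordinary serum can exceed at 1:50 or 1:100 through sticking to the plate or BSA, or through weak cross-reactivity. That control titre is therefore unsurprising and does not show prior immunity or a response to the vesicles.

Could the same binding explain the mRNA group? It would have to be about sixteen times stronger in those rats, although both groups receive the same carrier on the same schedule. If signal is roughly proportional to serum concentration near the end point, background that just reaches the threshold at 1:100 supplies only about 6% of the threshold signal above blank at 1:1,600. That is far less than one twofold step. The groups also do not overlap, since the lowest vaccinated titre is at least 800 and the highest control at most 200. A general rise in IgG caused by the RNA is very unlikely to be that large 17 days after the last dose.

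I would report a day 42 anti-RBD IgG geometric mean end-point titre of about 1,600, against 100 with empty vesicles, giving a 16-fold difference, or four twofold dilutions, as the effect of vaccination. Include the individual titres, confidence intervals calculated on log titres and your cutoff definition. There is no need to subtract the control titre. Describe the ratio as relative to controls, since it is not a measured rise from baseline, and describe the response as RBD-binding IgG, since this assay does not measure neutralisation.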